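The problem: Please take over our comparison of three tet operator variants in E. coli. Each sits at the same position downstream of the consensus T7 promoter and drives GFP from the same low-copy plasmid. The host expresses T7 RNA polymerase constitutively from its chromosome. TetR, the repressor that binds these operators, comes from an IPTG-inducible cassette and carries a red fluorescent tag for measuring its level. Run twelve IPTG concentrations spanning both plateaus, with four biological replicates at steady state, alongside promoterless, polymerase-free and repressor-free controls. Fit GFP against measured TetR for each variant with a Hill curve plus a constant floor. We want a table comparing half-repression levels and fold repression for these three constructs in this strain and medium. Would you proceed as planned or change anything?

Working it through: Changing the operator changes more than TetR binding. Because it lies downstream of the T7 promoter, it is transcribed, so each variant also has a different 5′ end on its messenger RNA. That can alter initiation, RNA stability and translation, and the three constructs may differ in brightness without any repressor.

Whether this reaches the requested numbers depends on how it acts. A constant change in GFP output multiplies the upper plateau and the true repressed plateau alike. It cancels in their ratio and leaves the midpoint on the TetR axis unchanged. An insulating ribozyme would therefore add little and would change the constructs being compared. Autofluorescence does not scale in this way and could compress the fold repression of a dim variant, but the promoterless control measures it. The polymerase-free control reveals any contribution from host transcription.

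The sequence might also alter polymerase kinetics, and hence how effectively bound TetR interferes. That would undermine reading the midpoints as binding constants. The table, however, describes these constructs in this strain and medium, so such an effect is properly part of the result.

Raising IPTG brings its own changes, including more repressor synthesis and less GFP burden, either of which could shift growth and dilution. These might shape the curves, but they too belong to the circuit's steady-state behaviour. Plotting against measured TetR removes reliance on a linear IPTG response. The red tag could affect repressor activity, but it is shared by all variants, as are the plasmid backbone and operator position.

Leaky TetR expression could hide the true unrepressed level, especially for the tightest operator, but the repressor-free controls supply that level. Incomplete repression at saturation is accommodated by the fitted floor. Twelve concentrations spanning both plateaus, with four biological replicates, should constrain the four curve parameters adequately.

None of these possibilities defeats the stated comparison, and confidence in the design is high. Proceed as planned, and tabulate half-repression in measured TetR units alongside fold repression for each of the three constructs.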